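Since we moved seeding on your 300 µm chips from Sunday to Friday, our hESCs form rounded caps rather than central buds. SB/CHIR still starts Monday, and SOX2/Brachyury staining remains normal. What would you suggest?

The two extra days of growth are the most likely cause, so I would go back to Sunday seeding or start SB/CHIR about a day after seeding, before the islands fill. Cells on a 300 µm island cannot spread once it is full, and by Monday they will be tightly packed or multilayered. Confluent colonies can still establish a SOX2 center and a Brachyury rim, but tend to thicken as a whole instead of pushing up a central bud.

If the aim is to avoid weekend work, the simplest solution is to seed on Monday, induce on Tuesday and read the 72-hour result on Friday. That preserves the interval you know works, with no need to adjust the density or drug concentrations.

If Friday seeding is essential, try a half, a quarter and an eighth of your usual cell number. With a doubling time of roughly a day, a quarter is the best starting guess. You want islands that are at least about half covered but still show bare matrix on Monday. The best coverage may vary by line, so match pre-induction photos from your good runs if you have them. Sparse seeding can leave empty or uneven islands, so expect more variation, and the cells will still need feeding or a medium suited to weekend breaks.

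Also check whether the new schedule leaves Y-27632 on until Monday. Prolonged ROCK inhibition reduces the contractility that helps shape the tissue and could contribute to the caps. Remove it after the same interval as before, or test an early Friday seeding with washout that evening once the cells are firmly attached.

To confirm the cause, run Sunday seeding alongside the usual and reduced Friday densities, matching Y-27632 exposure and inducing them all with the same medium. Fix a spare from each on Monday to count nuclei and check coverage and thickness. If buds return with both Sunday seeding and a lighter Friday seeding, crowding was responsible. If only Sunday works, keep the one-day interval. If Sunday also fails despite suitable coverage, look at the coating and chip batch, and thaw an earlier passage.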